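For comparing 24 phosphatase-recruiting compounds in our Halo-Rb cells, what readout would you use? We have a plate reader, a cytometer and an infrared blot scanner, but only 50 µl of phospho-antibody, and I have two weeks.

I'd use an in-cell western on the infrared scanner, then confirm the best compounds by blot. At 1:500 and 50 µl per well, a 96-well plate uses about 10 µl of antibody.

1. Spend days 1 to 3 on a pilot (5 µl). Try 1:250, 1:500 and 1:1,000 on a few wells, using lambda phosphatase on fixed cells to define background. Fix in 4% formaldehyde for 15 minutes, permeabilise with 0.1% Triton, and co-stain for total Rb with an antibody from another species. Look for at least a threefold window, and include parental cells to gauge the endogenous Rb contribution.

2. Screen on days 4 to 7 (20 µl). All 24 compounds at 0.1, 1 and 10 µM in duplicate fit on two plates, with room for DMSO, secondary-only and overnight palbociclib controls, if your line responds to it. Treat subconfluent cells for two to four hours, since longer exposures can lower phospho-Rb indirectly through G1 arrest. Rank by the ratio of phospho to total Rb, flagging wells that lose total signal. Chloroalkane recruiters can deplete some Halo fusions without dephosphorylating them, which would look like a hit on phospho-signal alone.

3. Run dose responses on days 8 to 10 (10 µl). Test the best four at eight concentrations in duplicate. Keep the range wide, because bifunctional compounds can lose activity at high doses.

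4. Confirm by blot on days 11 to 14 (5 µl in 5 ml). A 6% gel separates Halo-Rb from endogenous Rb. Real recruitment should favour the fusion and be blocked by pretreatment with a plain HaloTag ligand.

That leaves 10 µl for a repeat, and you can usually reuse the blot antibody if you refrigerate it with azide.

Choose phospho-flow instead if the cells attach poorly or express Halo-Rb unevenly, since you can gate on expressing cells. If endogenous Rb swamps the signal or the antibody fails in fixed cells, screen all 24 at 1 µM on two 15-well gels, incubating the trimmed membranes in one batch of antibody.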